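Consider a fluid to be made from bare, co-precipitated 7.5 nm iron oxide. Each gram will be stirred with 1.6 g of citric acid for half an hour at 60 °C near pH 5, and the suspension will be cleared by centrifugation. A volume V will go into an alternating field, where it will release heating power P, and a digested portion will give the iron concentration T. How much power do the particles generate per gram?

Start with an iron balance. Let c be the concentration of magnetic oxide, which is about 70% iron, and let N be the concentration of all other iron. Digestion measures both, so

T = 0.7c + N.

Only the first term produces appreciable heat. The particles' specific loss power is therefore

SLP = P/(cV).

The customary calculation substitutes T/0.7 for c, which multiplies the true result by 0.7c/T. That is harmless when N is negligible. After warm, concentrated citric acid and centrifugation, however, N is often near half of T, making the particles appear half as effective. The share varies widely between formulations, so a fixed factor of two cannot repair it.

We need a signal that separates the terms, and magnetic moment serves. At high field H, the particles are essentially saturated, while paramagnetic iron and water respond linearly:

m(H) ≈ m₀ + aH − bH.

Here aH belongs to paramagnetic iron and −bH to diamagnetic water. Neither contributes to the intercept.

Accordingly, freeze a known volume v of the cleared fluid at 250 K and record its moment in fields reaching 5.5 T. Remove the water term, fit the straight high-field section, and extrapolate to H = 0 for the spontaneous moment m₀.

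If the cores have magnetization σ per unit mass, then m₀ = σcv. It follows that

c = m₀/(σv) and SLP = Pσv/(m₀V).

For cores this size, take 50 A·m²/kg as a working σ. It is assumed, and the last equation shows that any error in it passes proportionally into SLP.

Finally, return to the balance and compare 0.7c with T. The smallest plausible σ gives the largest magnetic iron estimate, so a deficit that persists there shows that the denominator matters. Quote P/(cV) as the particles' performance, together with σ and this comparison.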